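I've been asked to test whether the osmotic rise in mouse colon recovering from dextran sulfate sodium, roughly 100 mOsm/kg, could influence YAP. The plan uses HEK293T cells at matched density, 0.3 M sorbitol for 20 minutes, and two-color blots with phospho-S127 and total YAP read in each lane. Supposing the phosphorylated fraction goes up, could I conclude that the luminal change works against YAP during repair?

Uneven loading is the first objection I'd hear, but taking both signals from one lane deals with that.

What bothers me more is that I'd be applying a large disturbance and drawing conclusions about a small one. That assumes the response keeps its direction all the way down. Cells can bring in different machinery as a stress intensifies, and if those systems pull opposite ways on one target, scaling down gives the wrong sign.

My 0.3 M adds about 300 mOsm/kg, three times the colon's change. At 0.2 M and above, LATS kinase activation raises inhibitory YAP phosphorylation, so an increase would just be the familiar severe-stress response. I could end up calling the lumen a brake on YAP when it might be a stimulus.

At about 0.1 M, the dose that fits this tissue, phosphorylation can actually fall while target genes rise. That response needs the kinase OXSR1 and apparently not NLK, which acts at high doses. Not every lab gets the same result, so I need to see it in our cells.

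I'll make the main condition 222 µL of 1 M sorbitol in medium added to 2 mL, with plain medium for controls, and still lyse at 20 minutes. Alongside it I'll run 0.05, 0.2 and 0.4 M to look for the crossover. If phosphorylation drops, I'll check that CTGF and CYR61 transcripts rise and that OXSR1 knockout removes both effects. Anything I say about the colon will rest on the 0.1 M wells.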